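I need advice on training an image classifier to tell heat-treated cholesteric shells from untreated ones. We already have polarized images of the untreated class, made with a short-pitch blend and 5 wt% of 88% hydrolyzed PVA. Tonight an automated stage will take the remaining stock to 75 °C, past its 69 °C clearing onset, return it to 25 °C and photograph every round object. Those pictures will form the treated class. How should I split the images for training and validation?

What stands out is that shells in 88% hydrolyzed PVA will be cooled from the isotropic phase unattended. They can rupture within seconds of that transition, leaving round droplets that your software would label as treated shells. Postpone tonight's run.

Prepare new shells with 5 wt% of 99+% hydrolyzed PVA (85–124 kg/mol, dissolved at 90–95 °C) in both water phases. Retake the untreated images too, so that formulation cannot reveal the class.

Watch a pilot sample through the entire program, slowing to about 0.3 K/min near 69 °C and starting video before cooling. Compare intact counts at each end, because this grade's protection is known only qualitatively, for one family of blends. Expect no anchoring switch before clearing, and irregular fans afterward. Those fans are what your classifier should learn.

Then collect several independent batches, confirm that each imaged object still has its aqueous core, and hold out whole batches for validation, with both classes represented in each.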